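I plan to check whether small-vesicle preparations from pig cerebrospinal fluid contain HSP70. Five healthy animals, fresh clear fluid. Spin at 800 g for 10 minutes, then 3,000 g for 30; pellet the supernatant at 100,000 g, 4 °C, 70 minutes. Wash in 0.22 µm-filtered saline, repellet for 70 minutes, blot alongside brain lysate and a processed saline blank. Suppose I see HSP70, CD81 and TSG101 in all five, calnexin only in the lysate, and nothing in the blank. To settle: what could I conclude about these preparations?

Let's work out what reaches the pellet. Taking a vesicle density near 1.1 g/mL, we get rough travel distances during the 3,000 g spin of a few millimetres for a 100 nm vesicle and several centimetres for a 500 nm one. We therefore lose cells and much of the large material while keeping small vesicles. At 100,000 g for 70 minutes, the 100 nm vesicle can travel roughly ten centimetres, enough to pellet in an ordinary tube. Some intermediate-sized vesicles will come along, so we have enrichment without a sharp size cutoff.

Could free HSP70 supply the band? At roughly 4 S, it moves only a millimetre or two in that run, so perhaps a few percent reaches the bottom or stays in residual liquid. After the wash we are down to around a thousandth of the starting amount. Soluble HSP70 would need to exceed the particle-bound pool by hundreds of times to dominate, and healthy cerebrospinal fluid has only a few tenths of a milligram of total protein per millilitre, very little of it HSP70. That is an unlikely source of five clear bands. Aggregates or large complexes could pellet twice, though, which limits what we can say about location.

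What about cell debris? Fresh, clear fluid and two clearing spins make a large contribution unlikely. Calnexin appearing only in the lysate supports this, although traces could fall below detection. The empty blank argues against signal from the saline or processing.

We can conclude that all five preparations contain HSP70 together with the vesicle markers CD81 and TSG101, with no detectable endoplasmic reticulum contamination. That answers the question you set. Claiming that HSP70 is inside vesicles would take a further step, such as protease protection with and without detergent, and these blots alone do not establish vesicle size or exosomal origin.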